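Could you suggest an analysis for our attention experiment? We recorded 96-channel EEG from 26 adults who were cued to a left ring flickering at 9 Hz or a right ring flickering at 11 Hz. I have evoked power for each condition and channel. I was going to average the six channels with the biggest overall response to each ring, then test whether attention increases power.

Keep all 96 channels. Your six will probably be contralateral, yet attention can act ipsilaterally, so even selection from pooled conditions could miss it.

Run a cluster permutation test on each ring's attended minus unattended maps. Threshold paired t-values at p < .05 and total connected values sharing a sign. Compare absolute totals with the largest from each of 1,000 random sign flips of participants' whole maps, requiring p < .025 for two rings.

Either hemisphere may carry the effect. Check that it peaks narrowly at the tag, since spontaneous alpha also rises ipsilateral to attention.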